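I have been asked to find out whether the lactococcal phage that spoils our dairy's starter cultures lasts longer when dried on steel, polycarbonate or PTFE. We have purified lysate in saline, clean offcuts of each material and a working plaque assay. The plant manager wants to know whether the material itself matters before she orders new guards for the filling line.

My first thought is one drop on each, but it will bead on PTFE and flatten on clean steel. That packs more phage into each square millimeter of PTFE, which alone could prolong survival. Noting the footprints won't fix this. I need equal infectious units per wetted area.

I'll photograph 2 µL drops beside a ruler to get their areas. I doubt liquid will stay spread across a marked patch of PTFE, so I'll set concentration = target density × footprint / drop volume, starting several logs above detection. Doses and drying times will differ, and I'll report both. Each material also gets a tenfold lower density.

At steady temperature and humidity, I'll estimate times to a common detection limit, then plot them against density on log axes. If the materials share a curve, density probably explains their order.

The support for this comes from glass and coated glass, so I'll check on steel that twice the dose over twice the area lasts about as long. I can't assume the answer holds under milk residue or on parts that never dry.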